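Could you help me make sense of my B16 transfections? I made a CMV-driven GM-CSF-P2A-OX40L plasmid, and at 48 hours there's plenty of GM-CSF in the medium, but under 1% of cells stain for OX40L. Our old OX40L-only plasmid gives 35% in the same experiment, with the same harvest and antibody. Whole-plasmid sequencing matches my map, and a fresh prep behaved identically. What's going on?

The likeliest problem is gene order. OX40L is a type II membrane protein, and placing one after a secreted protein and 2A can nearly abolish surface display while secretion looks normal. Possibly GM-CSF's signal peptide has already docked the ribosome on the ER, disrupting insertion of OX40L, whose N terminus must stay cytosolic.

I'd rebuild as OX40L-P2A-GM-CSF, removing OX40L's stop codon and keeping GM-CSF's signal peptide. The tail left on OX40L's extracellular end is probably the smaller risk, but pairs may differ, so check staining, secretion and OX40-Fc binding. If these fall short, use OX40L-IRES-GM-CSF, which leaves both proteins unmodified, or two promoters if you need maximal GM-CSF.

Meanwhile, blot lysate and medium for GM-CSF and stain permeabilized cells for OX40L, alongside your OX40L-only control. A band around 40 to 60 kDa indicates an unskipped fusion, while normal-sized GM-CSF with intracellular OX40L suggests mistargeting. Absent staining could mean degradation.

For cells this week, co-transfect your current plasmid with the OX40L-only one.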